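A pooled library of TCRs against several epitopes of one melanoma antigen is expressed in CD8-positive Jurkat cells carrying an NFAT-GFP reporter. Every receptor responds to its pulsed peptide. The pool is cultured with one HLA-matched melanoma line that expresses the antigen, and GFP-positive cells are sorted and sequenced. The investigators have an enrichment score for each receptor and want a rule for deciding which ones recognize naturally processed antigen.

In a rough model, a target displays N = A × p copies of an epitope, where A is antigen supply and p is that background's efficiency at presenting that epitope. A receptor becomes enriched when N exceeds its threshold T.

No enrichment therefore means only that A × p fell short of T. Low supply, poor presentation and an insensitive receptor are indistinguishable. Pulsing bypasses the product, while receptors against other epitopes probe a different p.

It follows that both factors must vary. Sort against low- and high-antigen versions of the melanoma line and an unrelated HLA-matched line expressing full-length antigen, with antigen-negative counterparts of both backgrounds.

Antigen-specific enrichment of any receptor establishes that a target displays its epitope. Count failures only on such targets, and remove receptors enriched without antigen. Confirm survivors in primary T cells against tumour cells.

The precedent is narrow: HBV S172 receptors can miss HepG2.2.15 yet recognize other envelope-expressing targets. To check your system, vary A within one background, then compare backgrounds at similar antigen and HLA levels.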